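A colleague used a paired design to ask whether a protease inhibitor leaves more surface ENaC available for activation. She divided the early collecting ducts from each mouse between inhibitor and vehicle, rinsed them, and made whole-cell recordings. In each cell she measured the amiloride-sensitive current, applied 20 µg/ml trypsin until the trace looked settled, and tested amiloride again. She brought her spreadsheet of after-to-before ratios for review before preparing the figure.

Pairing accounts for differences between mice, but these ratios also depend on how long she waited. In native tubules, trypsin typically drives the current to a maximum in 3–5 minutes, after which it falls. A trace that looks settled may already have lost part of its response. Meanwhile, early collecting duct currents grow even without trypsin, so a sluggish cell left longer gains more apparent activation. Her vehicle group cannot reveal this growth, because it also received trypsin.

Two readings per cell cannot untangle these effects. She should record again with a common clock and enzyme-free controls.

Every bath solution lacking trypsin should contain 2 µg/ml soybean trypsin inhibitor to guard against carryover. Throughout each recording, she should wash 4 µM amiloride out and back in every two minutes, having verified full washout. Each cycle yields ΔI, the difference between the current just before amiloride returns and the current under block. She should collect two baseline cycles, the second at −1 minute, and introduce trypsin into both solutions at zero. The main reading comes at +3 minutes however the trace looks, with cycling continued past five minutes.

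Separate cells from the same segment and each pretreatment must undergo a mock exchange on that schedule. She can then calculate:

R = ΔI(+3)/ΔI(−1)

Corrected effect = R of the trypsin-treated cell − mean R of matching mock cells

Her figure should overlay both time courses, so readers can see whether a rapid response separates from the drift. It should include absolute currents, because low baselines give erratic ratios, and describe the outcome as trypsin-activatable current rather than a percentage of uncleaved channels.

The timing rests on one laboratory's experience, without a direct test against plateau readings. If her pilots peak elsewhere, she should move the reading for every group before starting the series.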